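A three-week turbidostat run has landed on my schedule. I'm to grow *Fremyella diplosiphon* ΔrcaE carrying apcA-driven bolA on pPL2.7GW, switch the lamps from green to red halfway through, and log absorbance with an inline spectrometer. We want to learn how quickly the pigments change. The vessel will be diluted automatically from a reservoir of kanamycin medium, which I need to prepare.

That reservoir will keep this particular bolA strain under kanamycin for many generations. In flasks, even about 20 µg/ml can allow early growth and then lyse it, so I should expect the same danger here and distrust a smooth first week. It grows and overexpresses at 6 µg/ml. I'll spin down outflow samples regularly to catch blue or pink pigment from lysed cells, and immunoblot reactor cells against an empty-vector sample to verify overexpression. Both the starter and the feed get 6 µg/ml.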